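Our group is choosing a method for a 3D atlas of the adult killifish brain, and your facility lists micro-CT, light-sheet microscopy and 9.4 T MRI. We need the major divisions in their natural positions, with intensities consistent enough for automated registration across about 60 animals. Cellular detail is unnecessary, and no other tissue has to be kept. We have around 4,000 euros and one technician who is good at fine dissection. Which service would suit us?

I'd choose iodine-stained micro-CT of heads with the skull closed. The skull keeps the brain in position, and your roughly 65 euros per animal is plausible with batched scans, though get a quote.

1. Pilot three heads, fixed in 4% paraformaldehyde for 24 to 48 hours.
2. Have your technician remove both lenses through small cuts at the corneal margin, leaving the eye cups in place. Lenses absorb enough iodine to cast streaks that can distort nearby brain intensities.
3. Stain in buffered 1% iodine with 2% potassium iodide to limit shrinkage, changing it daily and previewing from day two until evenly stained.
4. Scan at around 60 kV with 5 to 10 µm voxels and test the registration.
5. Process the rest identically, including a reference material for normalising intensities.

If staining is uneven, allow more time before resorting to a small skull window. MRI is the fallback if shrinkage or intensity variation still defeats registration, but it is coarser and probably affordable only with many heads per session. Light-sheet suits cellular questions, and brain dissection and clearing would distort the geometry.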